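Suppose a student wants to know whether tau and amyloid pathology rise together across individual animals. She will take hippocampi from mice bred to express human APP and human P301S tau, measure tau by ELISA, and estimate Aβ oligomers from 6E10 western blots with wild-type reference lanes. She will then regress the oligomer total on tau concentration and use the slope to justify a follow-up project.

**Why does human tau in these samples matter?** PS19 hippocampus, with human tau but no human APP, shows a 55 kDa band on 6E10 blots. Her cross might too.

**How could that distort the slope?** If 6E10 binds tau, which is likely but unconfirmed, she could partly be plotting tau against itself. Mouse IgG is another possible source.

**What should she do?** She should measure bands separately and fit the regression without that one, admitting it only after matched tau-only and secondary-only controls and confirmation with an end-specific Aβ antibody.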